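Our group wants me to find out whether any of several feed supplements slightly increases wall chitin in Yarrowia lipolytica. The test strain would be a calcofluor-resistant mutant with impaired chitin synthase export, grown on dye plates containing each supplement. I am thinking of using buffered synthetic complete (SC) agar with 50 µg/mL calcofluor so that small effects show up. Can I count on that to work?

Most people would start with YPD and 50 µg/mL calcofluor, then double the dye if nothing happened. In export-blocked Saccharomyces cerevisiae, the first plate can conceal partial chitin restoration, and thin evidence suggests that the second can inhibit a mutant with no chitin gain. I could run into either problem.

But no, I cannot count on SC. Its advantage is known for suppressor mutations in that other yeast, and the cause is unresolved. With Yarrowia and supplements, it is only a sensible thing to try.

I will pour both YPD and SC at 0, 50 and 100 µg/mL, with and without each supplement. The SC gets 0.7 M KH2PO4, pH 7.0, at a tenth of its final volume to keep the dye in solution. Wild type goes beside the mutant, along with a strain known to have slightly restored chitin if I can find one.

I will also measure chitin by chitinase digestion in supplemented and untreated cells, including treatments that look inactive. I will adopt a plate only if its results track those measurements.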